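Two points of contact join a fragment of the protein Alix to the viral protein Gag, and one is enough to pass a standard binding test. A mutation can therefore destroy the other while appearing to leave the partnership untouched.

Something comparable occurs when non-replicating HIV particles are opened with low doses of a bee venom peptide. They make DNA even without their usual stabilising molecule, perhaps because scraps of membrane take over its job. In the first case, and perhaps the second, a reserve keeps the signal up and conceals a loss.

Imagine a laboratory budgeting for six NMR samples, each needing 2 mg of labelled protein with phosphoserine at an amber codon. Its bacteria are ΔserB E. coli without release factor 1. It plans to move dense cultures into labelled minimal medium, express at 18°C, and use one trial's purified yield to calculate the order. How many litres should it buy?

That calculation also rests on a signal with a reserve behind it. When phosphoserine insertion slips, near-matching transfer RNAs add ordinary amino acids, sustaining yield as the remaining contact sustains binding. The laboratory would overestimate its useful product, possibly tenfold, and buy the wrong medium too.

Dense labelling in these cells can leave up to 90% of the protein without phosphate. The fix is to grow from a 1:100 dilution in complete labelled medium and express warm, which can reach 80–90% phosphorylation at 37°C. First run an unlabelled pilot that way, and measure the phosphorylated fraction on a Phos-tag gel, which slows modified protein. Then multiply that fraction by the purified yield per litre and the recovery from any further separation. Divide the required 12 mg by the result to get the litres to order.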